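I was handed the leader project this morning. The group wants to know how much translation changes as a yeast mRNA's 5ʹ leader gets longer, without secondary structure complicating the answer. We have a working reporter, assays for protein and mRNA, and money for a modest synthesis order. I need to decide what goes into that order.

My first thought was to make one long unfolded leader and chop it down. But selection against pairing can load a sequence with cytosine-rich motifs that repress initiation. Longer pieces would hold more, and I would mistake their dose for distance. Chopping from the cap could change recruitment too. Their separate contributions are unresolved, so I must prevent both.

I will therefore freeze the start codon context and the first 45 or so nucleotides, about what the initiation complex covers, and lengthen only the middle. Before any optimization, I will prohibit known repressive motifs and upstream start codons, fixed ends and junctions included. If I have no motif list, I can prohibit adjacent cytosines, remembering that this rule is untested.

Next I will repeatedly mutate the longest leader, keeping variants with less pairing and more varied short subsequences. Pairing probabilities must come from a partition function over the entire mRNA, including the coding region and 3ʹ UTR. Once the leader is almost wholly unpaired, I will derive the shorter ones and refold each.

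Then I need a table of composition and motif counts by length. Expected copies are roughly length times the product of the motif's base frequencies, so steady composition is no protection. Adenine-rich tracts belong in the table because their mild stimulation could conceal a cost.

I want two controls. One is an independent design at one length, about as similar to the original as shuffled copies are, which may exceed 50% identity. Agreement would argue against quirks, though not against biases in my rules. The other has a stable 20-base-pair hairpin far from the cap, which should cut output tenfold or more if scanning is required.

Finally, I will verify transcript starts and plot protein per mRNA. My tentative expectation is a halving from 50 to 500 nucleotides. A much steeper fall, plateau or rebound means searching the added segments and redesigning them at equal length. A shallow slope would suggest scanning is not limiting, without revealing what drives it.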